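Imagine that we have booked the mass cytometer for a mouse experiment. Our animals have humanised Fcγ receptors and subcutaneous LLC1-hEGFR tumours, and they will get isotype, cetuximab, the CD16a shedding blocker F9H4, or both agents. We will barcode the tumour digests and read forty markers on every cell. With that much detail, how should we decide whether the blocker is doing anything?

Start with which tissue goes into the machine. A metal tag reports surface CD16a just as a fluorophore does, and that level is the net result of synthesis, internalisation, cleavage and which cells you have sampled. Forty markers will describe those cells well, but they cannot prove that shedding has stopped.

Now, in these mice, the combination lowers CD16a on NK cells and macrophages in the tumour. Nobody is sure why. Yet it inhibits tumour growth, and in the circulation the blocker prevents the loss that cetuximab causes on NK cells. Run only digests and you miss that rescue entirely.

So give each mouse a second barcode, for its blood. Choose a CD16 clone that does not compete with F9H4, gate live NK cells, and calculate the percentage positive. Make two comparisons, in order. Is cetuximab alone below isotype? If so, does adding the blocker prevent the drop? If both answers are yes, conclude that the blocker is systemically active, and leave open what it does inside the tumour.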